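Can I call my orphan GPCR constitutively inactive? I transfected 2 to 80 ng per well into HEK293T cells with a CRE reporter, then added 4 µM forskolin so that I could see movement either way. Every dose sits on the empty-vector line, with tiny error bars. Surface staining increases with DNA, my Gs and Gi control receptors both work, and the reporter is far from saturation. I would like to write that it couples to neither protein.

First repeat the titration with no forskolin and with about 50 µM, alongside your current condition. Hold total DNA constant and divide each reading by identically treated vector.

A receptor driving both Gs and Gi can balance out at intermediate cyclase stimulation. Extra DNA strengthens both arms, so the whole curve can stay level while passing every check you describe. A quiet background favors seeing Gs, and a strongly driven one favors Gi. Look for an increase at zero that becomes a decrease at 50 µM.

Evidence for that reversal is limited, so also disable each arm. At 4 µM, an upward shift with pertussis toxin supports Gi/o, and a dose-dependent climb above treated vector points to Gs. Gz escapes this treatment. In Gαs/olf knockout cells, compared with their parents, lost stimulation supports Gs and new suppression supports Gi. Recheck the forskolin window there, carry your controls throughout, and confirm positives by G-protein dissociation BRET.

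For now, write "no net change at 4 µM forskolin." If everything remains flat with working controls, write "no detectable constitutive Gs or Gi activity."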